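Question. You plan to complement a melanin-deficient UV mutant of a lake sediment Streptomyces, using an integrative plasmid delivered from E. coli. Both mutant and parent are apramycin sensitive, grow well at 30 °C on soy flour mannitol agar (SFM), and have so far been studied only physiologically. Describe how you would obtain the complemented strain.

Model answer. Only the conditions for culturing this organism are known. Those for gene transfer can be narrower, and vary unpredictably among related strains. Choosing SFM merely because the mutant likes it could therefore produce no colonies, leaving the gene untested.

The mating medium can determine success or total failure, by a mechanism not yet understood. My first matings would accordingly go on both SFM and casein starch agar, each supplemented with 10 mM MgCl₂. I would use two donors, the nonmethylating ET12567/pUZ8002 and the methylating S17-1, because the latter can improve recovery tenfold or more in some recipients.

I would apply selection at 14–20 hours and watch for at least ten days. Since magnesium can reversibly make exconjugants shiny and nonsporulating, I would save even late colonies of that kind, restreak them selectively without added magnesium or calcium, and confirm integration before scoring melanin.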